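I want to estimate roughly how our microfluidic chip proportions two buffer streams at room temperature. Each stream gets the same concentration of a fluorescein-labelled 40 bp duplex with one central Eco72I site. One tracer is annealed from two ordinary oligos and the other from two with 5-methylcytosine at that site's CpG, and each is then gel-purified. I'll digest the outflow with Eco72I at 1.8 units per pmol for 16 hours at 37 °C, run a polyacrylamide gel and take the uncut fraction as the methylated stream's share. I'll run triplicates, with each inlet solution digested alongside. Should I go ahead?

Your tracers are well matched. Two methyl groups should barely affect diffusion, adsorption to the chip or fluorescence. What matters next is whether the outflow can contain any kind of molecule that the inlet controls do not represent. Swapping strands would give duplexes methylated on one side only, and I could not assume how the enzyme would treat those. However, the tracers are annealed separately and purified of spare strands, and nothing before the gel exceeds 37 °C, far below the melting temperature of a 40 bp duplex. The enzyme should therefore meet only unmethylated and fully methylated sites.

Your inlet digests test exactly those two forms. The ordinary inlet will reveal incomplete cutting, which would inflate the methylated share, and the methylated inlet will reveal failed protection, which would lower it. Cutting merely moves the fluorescein into a faster band, so no length correction is needed.

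Go ahead as planned. With one inlet essentially all cut and the other intact, uncut signal divided by total lane signal is a fair rough estimate of the methylated stream's share.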